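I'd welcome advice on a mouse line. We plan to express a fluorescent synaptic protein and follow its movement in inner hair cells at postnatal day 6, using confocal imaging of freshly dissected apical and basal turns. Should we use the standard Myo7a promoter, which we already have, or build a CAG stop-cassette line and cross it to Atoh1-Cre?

You would be relying on a promoter to cover a population, which goes wrong when some of the cells you need leave it off. An activation reporter in recently injured mouse hearts misses most activated fibroblasts in this way, probably through delay.

The Myo7a promoter has its own gap. Because it follows only the canonical isoform, it is weak in apical outer hair cells and essentially inactive in basal ones, whose MYO7A seems to come from another start site. Anyone targeting those should replace it.

Your targets, though, are inner hair cells, where the canonical isoform supplies most of the MYO7A and this promoter is strong at day 6. That holds in the basal turn too. Use the construct you have, screen founders as usual and start imaging. The extra cross isn't needed.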